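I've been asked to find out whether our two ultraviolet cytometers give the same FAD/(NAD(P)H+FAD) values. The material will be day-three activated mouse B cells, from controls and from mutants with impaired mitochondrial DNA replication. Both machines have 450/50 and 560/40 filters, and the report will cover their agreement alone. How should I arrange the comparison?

These samples include a long-standing defect, and those can shift a signal the opposite way from sudden inhibition. Such mutants can keep near-resting NAD(P)H and have a high ratio despite weak respiration. Labs disagree on this, so anyone inferring respiration would have to check it.

But I can only be misled if I translate the ratio into physiology. I'm comparing each sample with itself, and wherever the mutants fall, both instruments will see the same cells.

An ordinary split-sample comparison will do. I'll divide each suspension, run the halves simultaneously at the same temperature, calculate ratios from the medians, and plot each pair's difference against its mean.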